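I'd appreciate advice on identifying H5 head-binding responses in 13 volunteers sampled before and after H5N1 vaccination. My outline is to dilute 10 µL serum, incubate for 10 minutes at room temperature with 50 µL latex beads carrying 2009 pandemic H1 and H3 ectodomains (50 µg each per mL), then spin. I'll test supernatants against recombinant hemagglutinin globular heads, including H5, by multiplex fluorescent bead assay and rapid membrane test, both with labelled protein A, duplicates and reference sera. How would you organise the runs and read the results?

Run each volunteer's two sera together, coded and in duplicate, using the same adsorption batch, plate and membrane lot. Include positive and negative reference sera and a blank in every run. Set cutoffs from the negatives beforehand, and call a response when the post-vaccination H5 signal exceeds the cutoff and rises well beyond replicate variation. A fourfold rise on a dilution series is a conservative criterion. Read membranes at a fixed time, then report responders out of 13 and agreement between the formats.

Could adsorption remove the response you want? The beads capture antibodies that recognise H1 or H3, and those that also bind H5 mostly target the conserved stalk, which your head antigens lack. The H5 head is antigenically distant, so a few cross-reactive head antibodies will go, but H5-specific ones will stay in the supernatant. Low H1 and H3 head signals will confirm that adsorption worked.

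A paired rise therefore indicates vaccine-induced H5 head-binding antibody, mainly IgG given protein A detection.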